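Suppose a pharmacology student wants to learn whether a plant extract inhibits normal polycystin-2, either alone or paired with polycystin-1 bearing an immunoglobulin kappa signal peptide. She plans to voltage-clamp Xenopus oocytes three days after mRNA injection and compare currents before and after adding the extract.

**Will she have a current to inhibit?**

She will see only background. Wild-type polycystin-2 looks silent at days 3–5 and conducts by day 7.

**Could the quicker gain-of-function mutant F604P stand in?**

It could mislead her. Polycystin-1 increases wild-type inward current but decreases the mutant's, probably owing to the mutation, although doses also differ.

**What should she do?**

She should inject 90 ng of wild-type mRNA and shake the oocytes for seven days. She should then test the extract on current that exceeds same-age water-injected controls and is suppressed in oocytes co-injected 1:1 with dominant-negative D643K.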